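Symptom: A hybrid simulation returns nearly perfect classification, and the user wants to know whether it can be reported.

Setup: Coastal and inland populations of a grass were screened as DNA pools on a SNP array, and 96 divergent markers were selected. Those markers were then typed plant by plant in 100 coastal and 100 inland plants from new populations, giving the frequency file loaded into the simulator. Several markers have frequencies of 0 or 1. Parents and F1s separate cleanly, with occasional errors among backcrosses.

Possible cause: Power can be overstated when the simulator is fed frequencies estimated from array signals of pooled DNA. Measurement noise increases apparent Fst, and rare shared alleles may be scored as missing. Such inputs call for measuring the inflation on samples typed both ways, moving fixed values off the boundaries, and shifting the parental frequencies toward each other.

Diagnosis: That cause is absent here. The pools served only to nominate markers, and every frequency in the simulation came from plants typed one at a time. Pool error may have put a few mediocre markers on the panel, but the individual genotypes already reflect how well those markers perform. The plants also came from populations that did not influence marker choice, so the separate problem of selection bias has been addressed.

Action: Complete the ordinary analysis.

1. Apply the routine checks for call rate, genotype cluster quality and duplicate samples.

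2. Calculate each frequency as the allele count divided by the number of gene copies successfully typed. Use these values without a pooling adjustment, including the observed zeros and ones.

3. Simulate parental genotypes from the frequencies. Make F1s with one gamete from each population, and backcrosses with one F1 gamete and one parental gamete.

4. Classify the simulated plants using the threshold intended for field samples. Keep test plants separate from those used as references.

5. Repeat the simulation to see how much the results vary, then tabulate correct, incorrect and unassigned proportions for each class.

6. Report the rates with the baseline sample sizes and the simulator's assumptions, such as unlinked markers. As with any finite sample, a very rare allele could have escaped collection.

If the routine checks pass, the high success rate stands as the simulated performance for these populations. There is no pooling error to offset by pulling their frequencies together.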